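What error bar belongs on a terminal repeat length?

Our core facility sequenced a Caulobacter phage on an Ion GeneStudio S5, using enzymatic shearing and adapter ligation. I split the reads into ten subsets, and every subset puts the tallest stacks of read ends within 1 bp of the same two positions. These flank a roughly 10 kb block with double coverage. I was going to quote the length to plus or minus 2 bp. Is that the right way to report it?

No. Your subsets measure how consistently the fragments end, and they all share whatever the library lacks. If the tips of the genome are underrepresented, both the stacks and the borders of the doubled block move inward. Ion Torrent fragment libraries can give a clean peak roughly 75 bp short at one terminus while getting the other right. Support for that size is limited and the cause is unresolved, but a newer sequencer cannot read DNA that never reached it.

Start by making sure the candidates are sound. Verify that reads span the join between your contig ends. Then compute, for each base, R = (mean depth in the following 100 bp) / (mean depth in the preceding 100 bp). The repeat should open with a local maximum above 1.8 and close with a minimum below 1/1.8, with one window at each exceeding 1.8 times the genome-wide mean. Tally read edges and pick the tallest peak near each border. Your ligation library suits this, whereas transposase libraries give misleading, sequence-biased peaks.

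The step that decides accuracy is run-off Sanger sequencing of both ends. Put a primer inside the repeat, 150–250 bp from each candidate and facing outward. Use virion DNA itself as template, since a PCR product would only show its own ends. Read well beyond the candidate. The primer binds both repeat copies, so when one template runs out, the trace carries on at about half height, with an extra, untemplated A at the drop. The last base before that A is your terminus. Calculate the length again from the two confirmed positions.

If you cannot do this, leave out the error bar. Give the length as a likely minimum, and say that both positions are approximate and either might lie about 75 bp further out. Do not present that figure as a bound or apply it as a correction. Checking against a close relative's verified ends can also expose a shortfall.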